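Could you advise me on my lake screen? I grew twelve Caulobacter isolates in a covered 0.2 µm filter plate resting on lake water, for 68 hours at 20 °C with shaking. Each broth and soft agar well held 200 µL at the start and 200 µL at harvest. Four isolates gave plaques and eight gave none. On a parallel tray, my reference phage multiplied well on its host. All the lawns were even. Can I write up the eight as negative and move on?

Patterns like yours arise because phages pass up through the membranes and multiply only where they meet a susceptible host. A single lake sample often contains phages for some isolates and no detectable ones for others.

Blank wells can also be an artefact when a loosely covered plate loses liquid, which reduces broth titres and can abolish recovery from agar. The cure in that case is to repeat the run under adhesive PCR film. Your wells finished with the 200 µL they started with, so that explanation does not fit, and you have no reason to repeat the screen with a different cover.

Go ahead as you intended. Report the eight as "no phage detected in this sample", stating the medium, temperature, duration and volume plated. That wording leaves room for rare phages or ones that form no visible plaques. For each of the four positives, pick an isolated plaque, replate it through about three rounds, and prepare a titred stock. Then spot dilutions of those stocks on all twelve isolates to establish host range. If you still need phages for the eight, try other sites or seasons.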